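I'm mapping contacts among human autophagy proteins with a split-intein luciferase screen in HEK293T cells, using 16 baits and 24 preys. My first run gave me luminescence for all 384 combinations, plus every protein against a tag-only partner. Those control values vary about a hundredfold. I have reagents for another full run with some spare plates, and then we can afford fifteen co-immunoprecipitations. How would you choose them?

Spend the spare plates on about 80 pairs that should not interact. Your proteins share a pathway, so pair them with unrelated partners, choosing combinations that cover low through high values of B × P, the bait's tag-only signal times the prey's. Read these together with the full matrix, known positives and all tag-only controls.

These wells tell you how steeply background really rises. Dividing signal S by B × P presumes that a hundredfold larger product brings a hundredfold more background. If it brings only twentyfold more, you have marked down your well-expressed pairs fivefold, and the ranking may be little better than raw counts.

Regress log₁₀ S on log₁₀(B × P) for the negatives to obtain intercept α and slope β. Leave the autophagy pairs out, since many may bind. Give each candidate the score log₁₀ S − α − β·log₁₀(B × P), and take up to fifteen of the highest that clear the negatives' 95th percentile.

Before ordering antibodies, confirm that some negatives omitted from the regression score around zero at both ends. Expect a strict cutoff to miss perhaps half of real interactions. Other tag orientations may recover some.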